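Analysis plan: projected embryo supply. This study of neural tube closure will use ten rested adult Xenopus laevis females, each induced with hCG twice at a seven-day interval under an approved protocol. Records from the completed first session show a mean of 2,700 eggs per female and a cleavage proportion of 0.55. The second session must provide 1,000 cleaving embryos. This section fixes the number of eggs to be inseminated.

Embryo counts arise from eggs laid multiplied by the fraction that cleave. Re-induction after a week leaves the first term about the same but may lower the second, so carrying 0.55 forward risks a shortage. We will therefore project 2,700 eggs per female and cleavage of 0.65 × 0.55, or about 0.36. Dividing 1,000 by this gives approximately 2,800 eggs to inseminate. Because the decline is less securely established than the constant yield, we will check it across cycles, alongside rested females fertilised on the same day with the same sperm.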